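EEG is supposed to reveal how faint a flutter in stimulation a cochlear-implant user encodes. I read that the response to the flutter's onset often disappears, for reasons unknown, while the brain still follows its rhythm.

Likewise, guide RNAs that perform well in pairs, each nicking one DNA strand, can fail a solo test of cutting both, possibly because that needs another enzyme domain. Both tests set an unnecessary hurdle.

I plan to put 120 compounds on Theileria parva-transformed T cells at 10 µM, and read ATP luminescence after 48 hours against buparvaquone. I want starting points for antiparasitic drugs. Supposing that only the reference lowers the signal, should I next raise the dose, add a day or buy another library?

All three options keep an indirect endpoint, which loses any real effect that fails to reach it. Host arrest is my onset response or double cut, and parasite loss is what I actually want. I could be replacing a library that contains hits.

Host growth can continue unchanged for days despite a buparvaquone-sized fall in Theileria load, so my negatives would mean "antiparasitic activity not determined". I'll rerun the same compounds at the same dose, with vehicle and 50 ng/mL buparvaquone, and use DAPI and H3K18me1 staining to count parasite nuclei per cell. With at least 50 cells per condition in three experiments, I'll pursue anything three standard deviations below vehicle, whatever its ATP reading.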